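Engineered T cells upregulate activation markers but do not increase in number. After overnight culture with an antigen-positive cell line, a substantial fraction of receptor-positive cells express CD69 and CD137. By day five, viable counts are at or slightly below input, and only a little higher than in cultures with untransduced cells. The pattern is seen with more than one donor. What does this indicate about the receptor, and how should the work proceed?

The receptor probably recognizes its target and signals. Flat counts do not establish a defect, because expansion also requires costimulation and cytokines.

1. Confirm specificity and function with 24-hour killing and IFN-gamma and IL-2 release, using antigen-negative targets, no targets and a validated receptor as controls.
2. Address the likeliest cause, insufficient support, by repeating with and without 50 U/mL IL-2, using irradiated targets at 1:1 and feeding every two days.
3. Track dye dilution, viability and absolute receptor-positive counts, since death can conceal division. Division with heavy death suggests overstimulation or fratricide, so reduce targets and check the T cells for antigen.

If killing is specific and IL-2 restores growth, proceed with the receptor. Revisit expression, affinity or signaling domains only if it underperforms the validated control.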